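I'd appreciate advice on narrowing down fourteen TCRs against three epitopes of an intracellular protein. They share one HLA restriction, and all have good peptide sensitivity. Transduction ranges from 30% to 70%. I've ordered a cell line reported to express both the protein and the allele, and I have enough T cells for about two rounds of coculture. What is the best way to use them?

Spend round one on a broader set of targets. Your purchased line could leave good receptors inactive through low expression or, possibly, the way it handles an epitope, and you would have no means of telling that from true nonrecognition.

Before thawing anything, make a high-expressing derivative and introduce the complete antigen into an unrelated line with the same allele. Obtain antigen-negative versions of both backgrounds. Test all of them together at 1:1 through 1:50, correcting effector numbers for transduction, and read viability as well as IFN-γ.

Then examine each epitope separately. Cut a receptor when it fails where a competitor for that epitope succeeds specifically, or when it responds without antigen. Should every receptor for an epitope fail, keep them while you boost expression and try a further cell type. How often single lines mislead is poorly known, but disagreement across your panel will flag it.

Use round two to rank survivors within epitopes, including function in purified, transduced CD4 cells, and to confirm them on the most physiological targets available.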